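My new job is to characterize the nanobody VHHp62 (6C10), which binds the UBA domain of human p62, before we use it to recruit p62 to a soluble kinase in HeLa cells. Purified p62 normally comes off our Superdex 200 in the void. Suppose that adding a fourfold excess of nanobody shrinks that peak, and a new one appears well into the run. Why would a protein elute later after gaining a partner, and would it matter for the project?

I was expecting added mass, but this nanobody breaks up p62 oligomers. It does so even though they assemble through PB1, far from its epitope. Nobody knows how, so I won't write a mechanism into my report.

I still need to exclude duller explanations in my own tubes. I'll check for a pellet, keep every fraction and look for full-length p62 on gels. I'll also titrate 12.5 µM p62 with 0–8 molar equivalents of nanobody for 2 h at 4 °C, running nanobody alone and 50 µM assembly-defective K7A/D69A p62 for comparison. Intact protein moving toward the mutant's position indicates disruption.

It matters because recruited p62 has to oligomerize to clear soluble cargo. A degrader made with this binder can clear mitochondria yet fail on soluble proteins. Lost assembly is the likely reason, although the nanobody also blocks ubiquitin binding, and my column can't tell me which is responsible.

For the kinase, I'll first try a binder that preserves both assembly and ubiquitin binding, and test whether it gives clearance.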